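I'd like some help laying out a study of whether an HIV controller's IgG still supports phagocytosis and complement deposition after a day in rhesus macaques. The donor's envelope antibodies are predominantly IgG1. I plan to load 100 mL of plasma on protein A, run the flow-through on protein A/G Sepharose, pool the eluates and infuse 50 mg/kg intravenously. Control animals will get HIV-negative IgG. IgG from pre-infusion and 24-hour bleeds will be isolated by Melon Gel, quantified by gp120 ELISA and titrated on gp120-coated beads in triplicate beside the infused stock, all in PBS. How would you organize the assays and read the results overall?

Let's start with what our purifications assume. Protein A handles human IgG1 well but misses most IgG3, which the A/G step recovers. Melon Gel retains other serum proteins and lets IgG through. Could the two routes give us different antibodies? To mislead us, they would have to lose or damage a substantial share of the functional activity. With a mainly IgG1 response and broad recovery by both, that is unlikely. Any effect of acid elution is also shared, since the recovered antibody came from the same stock. We just need to run Melon Gel in its own low-salt buffer and exchange into PBS afterwards.

Bead assays also assume that irrelevant IgG doesn't interfere. Our dose should leave roughly 0.5 to 1 mg/mL of human IgG among roughly 10 mg/mL of macaque IgG. That excess could compete for phagocyte Fc receptors, but washing the opsonized beads removes it, and matching by gp120 ELISA corrects for the dilution. Stock spiked into pre-infusion plasma and taken through Melon Gel checks both concerns at once.

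So we can go ahead. We'll quantify everything against the infused stock, then put each animal's pre-infusion, spiked and 24-hour samples on one plate with the stock and control-animal IgG, matching the negatives by total IgG. After coating and washing, we'll measure bead uptake by THP-1 cells and, separately, C3 deposition from one complement lot in buffer containing calcium and magnesium, with heat-inactivated complement as background.

We'll compare background-subtracted curves at equal gp120-binding concentration and report potency relative to stock for each animal. The ELISA tells us how much antibody remains, and the curves tell us how well it works. Most likely the negatives will stay flat and the 24-hour curves will lie close to the stock, showing that both functions are retained. A drop relative to the spiked sample would indicate a change in the animal.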